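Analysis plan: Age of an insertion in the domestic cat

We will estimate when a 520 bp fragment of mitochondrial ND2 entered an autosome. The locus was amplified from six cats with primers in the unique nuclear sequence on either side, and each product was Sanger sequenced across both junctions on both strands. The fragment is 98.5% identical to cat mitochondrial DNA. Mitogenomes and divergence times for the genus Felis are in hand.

The sequences will be dated directly. Identity needs checking across independent assemblies when mitochondrial reads could have overwritten an insert during assembly or polishing. Our products were primed in nuclear flanks and read through both junctions, which excludes that route.

We will infer the ancestral Felis mitogenome, of age T, and list the positions that have since changed in the cat mitogenome. With f as the share of those positions where the insert carries the modern base, age equals (1 − f) × T. We will report an interval, since a short fragment offers few informative positions.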